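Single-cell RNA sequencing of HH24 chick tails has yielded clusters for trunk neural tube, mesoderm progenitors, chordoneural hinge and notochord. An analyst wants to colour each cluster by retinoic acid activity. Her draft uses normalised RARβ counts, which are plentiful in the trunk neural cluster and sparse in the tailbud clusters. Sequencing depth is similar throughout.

Expected counts equal capture efficiency times transcript abundance. Abundance depends on both signalling and how strongly that gene responds in that cell type. Normalisation corrects capture only, so trunk counts cannot calibrate tailbud responsiveness. Because RARβ responds weakly in the late tailbud, active clusters will look silent at any depth.

Plot Crabp2, whose response elements are DR1/DR2 rather than DR5, for those clusters. To isolate signalling's contribution, hold cell type fixed and compare tailbuds given RAR and RXR antagonists with vehicle controls. Trust the marker in clusters where its counts fall.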